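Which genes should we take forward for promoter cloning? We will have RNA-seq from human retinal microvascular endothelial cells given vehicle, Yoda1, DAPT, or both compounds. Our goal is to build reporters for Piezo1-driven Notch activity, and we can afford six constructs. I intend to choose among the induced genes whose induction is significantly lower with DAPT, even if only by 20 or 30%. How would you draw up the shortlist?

The usual filter treats every DAPT-sensitive gene as a Notch target, but it could also admit genes that merely follow calcium. DAPT reduces the calcium response when co-applied with 0.5 µM Yoda1 in static cardiac microvascular cells. The size, roughly 30%, is thinly supported, and you will need to check retinal cells yourself.

Before cloning, compare fura-2 calcium responses with each inhibitor and its vehicle under your sequencing conditions, including wells without Yoda1. Don't turn the percentage drop into a correction for your gene list, because transcription need not track calcium proportionally.

If calcium falls, retest the candidates with 5 µM GI254023X. This ADAM10 inhibitor suppresses Notch1 cleavage and target induction in the cardiac cells without a detectable calcium effect. Verify that it spares calcium in yours, and use HES1, HEY1 and DLL4 to confirm the block. NOTCH1 knockdown, again with a calcium check, is worth trying on the finalists, as both proteases have other substrates.

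If DAPT spares calcium, keep your filter. Otherwise, clone only genes that a calcium-sparing blocker also reduces, and set the rest aside as unresolved.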